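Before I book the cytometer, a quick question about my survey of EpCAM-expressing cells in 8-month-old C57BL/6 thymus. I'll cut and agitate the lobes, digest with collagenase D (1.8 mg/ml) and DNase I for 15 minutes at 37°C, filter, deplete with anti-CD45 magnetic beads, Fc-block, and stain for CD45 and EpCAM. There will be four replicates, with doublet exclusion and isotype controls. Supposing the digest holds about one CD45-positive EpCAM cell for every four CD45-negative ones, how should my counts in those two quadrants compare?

Your CD45-positive EpCAM count should come out far below a quarter of the CD45-negative count, and that quadrant may look almost empty.

The beads select on the very marker that defines one of your two populations. They will capture a cell with surface CD45 whether or not it also carries EpCAM, while the CD45-negative epithelium mostly flows through. Could enough escape to preserve the ratio? Only if their CD45 were so dim or inaccessible that the beads barely caught them, and you can't assume that for cells you expect to score as positive. As a rough illustration, starting with 100 double positives and 400 CD45-negative cells, removing 90–99% of the former leaves between ten and one. Your 1:4 becomes somewhere around 1:40 to 1:400. If the bead antibody competes with your staining clone, some survivors could even land in the negative quadrant.

All four replicates would share that loss, so they could agree nicely and still mislead you. Isotype controls and doublet exclusion can't reveal cells left on the magnet.

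I'd stain an undepleted portion of each digest and take the ratio from that. Book enough time for a few million events per sample, since thymocytes will vastly outnumber the EpCAM cells. If you need enrichment, use EpCAM positive selection with a non-competing staining clone, and check it against the undepleted portion. Staining the CD45 bead-bound fraction once would also show you what the current protocol discards.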